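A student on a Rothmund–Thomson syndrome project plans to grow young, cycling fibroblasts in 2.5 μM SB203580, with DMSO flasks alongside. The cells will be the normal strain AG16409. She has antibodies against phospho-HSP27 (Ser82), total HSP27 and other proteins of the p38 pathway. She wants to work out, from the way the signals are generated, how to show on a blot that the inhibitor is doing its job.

Begin with the source of the signal. Active p38 switches on the kinase MK2, which phosphorylates HSP27 at Ser82. Phosphatases remove that phosphate, so the band reflects a balance between addition and removal. Where addition depends mainly on p38, inhibiting p38 weakens the band.

That prediction fails in young, unstimulated, RECQL4-mutant primary Rothmund–Thomson fibroblasts, where 2.5 μM SB203580 removes activated MK2 without lowering phospho-HSP27. This student, however, is using AG16409. In these normal cells the two fall together, so the customary phospho-HSP27 blot answers her question. The procedure follows from there.

1. The comparison must isolate the drug's effect, so seed replicate flasks at equal density and give them either inhibitor or the same amount of DMSO. Refresh both daily.
2. Phosphorylation can change during handling, so harvest the cycling cultures quickly into cold lysis buffer containing phosphatase inhibitors.
3. Normal fibroblasts start from a fairly weak signal, so load enough protein to see the DMSO phospho-HSP27 band clearly above background, without saturation. This matters most, because a decrease cannot be measured from an invisible baseline.
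4. Band intensity also depends on how much HSP27 is present, so measure total HSP27 in the same lysates.
5. Subtract background and calculate R = phospho-HSP27 / total HSP27 for each culture. Divide the mean treated R by the mean DMSO R to obtain the fraction remaining.

A fraction clearly below one, with agreement among replicates, shows that the inhibitor is acting, although it does not establish that all p38 activity has stopped. If the control band is too faint to quantify, she should improve loading or detection and repeat the blot. With a measurable baseline and a clear decrease, she should accept phospho-HSP27 as her confirmation and continue at 2.5 μM.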